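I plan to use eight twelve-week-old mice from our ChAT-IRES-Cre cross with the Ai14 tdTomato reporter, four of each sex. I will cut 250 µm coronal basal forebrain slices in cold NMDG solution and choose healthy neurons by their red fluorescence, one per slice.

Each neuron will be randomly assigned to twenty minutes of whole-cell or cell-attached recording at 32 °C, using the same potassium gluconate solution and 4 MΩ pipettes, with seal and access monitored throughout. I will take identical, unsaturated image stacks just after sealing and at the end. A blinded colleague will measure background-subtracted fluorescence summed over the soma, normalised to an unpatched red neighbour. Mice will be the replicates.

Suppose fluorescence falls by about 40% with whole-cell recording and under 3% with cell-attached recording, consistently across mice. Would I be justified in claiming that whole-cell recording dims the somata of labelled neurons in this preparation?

A gap of 40% against under 3%, repeated across mice, is unlikely to be noise, so what matters is whether anything besides going whole-cell separates your groups. Both get the same light exposure, the same twenty minutes at 32 °C and the same kind of pipette sealed to the membrane. Bleaching, slice deterioration and pipette contact should therefore affect both alike, and the unpatched neighbour corrects for drift in illumination. Choosing healthy red cells limits which neurons you are describing, but random assignment keeps that choice from favouring either group.

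Could the soma look dimmer without losing any signal? Cells can swell after break-in, spreading the same protein through more volume and lowering the brightness of each pixel. But you are summing over the soma in unsaturated stacks, which largely removes the effects of dilution and small focus shifts. Your colleague is blinded, so expectation should not shape the outlines. Monitoring the seal and access also exposes accidental break-in or resealing, and either would tend to shrink the difference.

The result makes physical sense, too. Ai14 produces soluble tdTomato, and breaking in connects the cytoplasm to a vastly larger volume containing none. A protein of about 54 kDa can plausibly diffuse out in substantial amounts through a 4 MΩ pipette over twenty minutes. Your images would not strictly distinguish that escape from an effect of the internal solution on the fluorophore, although tdTomato is fairly insensitive to pH near neutrality. Either way, whole-cell recording would have caused the dimming, and that is all you propose to say.

So yes, you would be justified, and I would be confident in the claim as worded. Eight mice are adequate for an effect this large and consistent, and treating them as the replicates avoids inflating the evidence with multiple slices. Run the experiment as planned.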